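When an effect disappears along with a substance, was that substance responsible?

Honey inhibits bacteria less after catalase has destroyed its peroxide. Yet catalase can also blunt methylglyoxal, a separate inhibitor in honey, by an unsettled mechanism. Charging the whole loss to peroxide can overstate its contribution.

Arabidopsis petal cells change shape after days of iodide treatment to remove peroxide. Their superoxide signal rises meanwhile, through an unknown route, so either change might explain the shape. In both examples, a supposedly specific removal alters a second candidate cause.

**Exercise**

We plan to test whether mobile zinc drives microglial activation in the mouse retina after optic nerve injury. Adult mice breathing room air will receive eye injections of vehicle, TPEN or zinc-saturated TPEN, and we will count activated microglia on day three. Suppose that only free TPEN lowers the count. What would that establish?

**Solution**

It is tempting to name the cause after the reagent's label, but whatever else the reagent alters is folded into the result. TPEN corresponds to catalase, zinc to peroxide, and copper to methylglyoxal. Should copper promote activation, zinc would be blamed for its work.

The result establishes only that the chelator needs a vacant site. In oxygenated conditions, TPEN removes even well-buffered Cu(I), because oxidation to Cu(II) keeps pulling the exchange forward. Saturation with zinc blocks capture of both metals.

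As with honey, test the rival directly. Find tolerated doses of PSP-2, which enters cells and selectively binds Cu(I), and of its equimolar Cu(I) complex. Inject these alongside vehicle and TPEN. A reduction with PSP-2 that vanishes on copper loading would implicate copper and leave zinc's role unresolved.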